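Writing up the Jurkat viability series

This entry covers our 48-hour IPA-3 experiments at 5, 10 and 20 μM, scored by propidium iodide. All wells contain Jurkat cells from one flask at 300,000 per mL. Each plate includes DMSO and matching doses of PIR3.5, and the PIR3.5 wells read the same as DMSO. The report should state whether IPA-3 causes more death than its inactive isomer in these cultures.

1. Keep PIR3.5 as the comparator. It misleads in lines where it is itself toxic, as HL-60 can be, but here it matches DMSO under the actual assay conditions.
2. Plot death against the added dose. Uneven accumulation complicates comparisons across lines or densities, and this series has one of each.
3. Compare the isomers at each dose as usual. Report any excess killing by IPA-3 as evidence against shared redox toxicity, which is as far as this comparison goes toward establishing PAK specificity.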